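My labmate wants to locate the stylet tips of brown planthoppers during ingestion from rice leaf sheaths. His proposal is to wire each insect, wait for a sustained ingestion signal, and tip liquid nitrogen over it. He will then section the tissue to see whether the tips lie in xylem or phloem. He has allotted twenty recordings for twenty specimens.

Twenty recordings leave no room for lost stylets, and pouring over the insect may add to the losses. Accounts of tethered aphids on melon say that stylets stay embedded more often if the nitrogen hits the far face of the leaf, and even so, only about one freeze in two or three succeeds. A planthopper on a thick, layered rice stem could behave differently, and cooling from behind might preserve its feeding site less well.

I would have him fix the tiller and wire to one frame, turn it until the insect hangs beneath, pour from above, and pack on powdered dry ice. He should take turns between this and his direct pour until he has about ten of each, without varying nitrogen preparation, amount, height or tether slack. After freeze-substitution, he should look for stylets and tissue damage in every piece, with or without its insect. A subtle advantage will escape so small a test.

He should provisionally book sixty recordings plus spares for sectioning, and use the far face unless the direct pour comes out well ahead.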